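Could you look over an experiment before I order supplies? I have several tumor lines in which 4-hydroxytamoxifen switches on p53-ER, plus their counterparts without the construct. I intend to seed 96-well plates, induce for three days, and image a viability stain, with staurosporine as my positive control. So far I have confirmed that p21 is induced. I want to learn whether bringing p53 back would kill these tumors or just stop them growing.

Move your main death measurement into 3D Matrigel, and keep the plates for comparison. Cells that only arrest on plastic can both arrest and die in a gel or a tumor. Staurosporine would give you no warning, since it doesn't test whether your culture permits killing by p53.

Embed about 5,000 cells per chambered coverslip well in cold 3:2 Matrigel and medium. Set at 37°C, add medium, and wait 48 hours. Give both formats 100 nM 4-hydroxytamoxifen or vehicle daily, including your construct-free cells to catch drug toxicity.

After 72 hours, apply calcein AM and ethidium homodimer to intact gels, because extraction can lose dead cells. Count dead / (live + dead) at several depths. Use parallel wells for cleaved caspase-3 and EdU. Call it apoptosis if the dead fraction and caspase signal both exceed that format's vehicle values, with death extending beyond large colony centers.

This advice rests on one mouse lung model, and other labs' findings are mixed, so check whether the formats differ in your lines.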